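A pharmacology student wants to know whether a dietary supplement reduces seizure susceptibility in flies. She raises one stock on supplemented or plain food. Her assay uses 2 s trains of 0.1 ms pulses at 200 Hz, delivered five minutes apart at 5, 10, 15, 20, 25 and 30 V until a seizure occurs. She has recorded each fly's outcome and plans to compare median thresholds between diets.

**1. Does a fly that never seizes necessarily have a threshold above 30 V?**

No. It met 30 V only after five weaker trains, and subthreshold trains can apparently suppress later seizures despite five-minute rests. If the supplement strengthens that protection, treated flies could look resistant even with unchanged starting thresholds. The evidence concerns genotypes and comes from one laboratory, so she must test whether diet behaves similarly.

**2. What experiment should she run?**

The essential addition is a separate group that skips the weak trains. She should first pilot a start comfortably above typical responder thresholds, such as 20 V. She then randomizes fresh flies from each diet between the original ladder and 20, 25 and 30 V. Pulse settings and rests stay the same, and testing ends at the first seizure. Single pulses should evoke giant fiber responses throughout, distinguishing true non-responders from failed preparations. An additional high-start group that waits 15 extra minutes after mounting separates prior stimulation from time on the rig.

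**3. How should she analyze and interpret it?**

Her main outcome is the fraction seizing, compared between diets within each arm by Fisher's exact test. She reports first-seizure voltages separately for low-start responders, noting that they are a selected subset. The high start cannot resolve thresholds below 20 V.

From the fractions, she calculates D = (supplemented − plain, low start) − (supplemented − plain, high start). Its approximate 95% interval is D ± 1.96√Σ[p(1−p)/n], where p and n are the fraction seizing and number tested in each of the four groups. With twenty flies per group, she should expect roughly ±40 percentage points, so a nonsignificant D does not establish agreement.

Fewer seizures under both schedules supports lower baseline susceptibility. A benefit limited to the low start suggests dependence on stimulation history. She should fit censored thresholds, or return to a single ladder, only if the arms demonstrably agree for each diet.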